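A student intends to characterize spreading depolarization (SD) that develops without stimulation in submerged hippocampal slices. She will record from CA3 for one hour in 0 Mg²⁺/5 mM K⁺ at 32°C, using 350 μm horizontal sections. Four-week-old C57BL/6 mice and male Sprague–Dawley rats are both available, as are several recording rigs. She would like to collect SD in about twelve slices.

**1. Which preparation should she choose, and why not simply the most convenient?**

She needs mice and a chamber with flow over and under the tissue. That pairing yields SD in around 80% of slices, whereas mouse slices perfused only from above manage around 20%. The rats yield almost none even under dual flow.

**2. Would vigorous activity in a rat slice show that she was on the right track?**

It would not. About three quarters of rat slices under dual flow have seizure-like events despite the near absence of SD. These appear as runs of bursts on a nearly level DC baseline. She should count SD only when the potential drops by a few millivolts and returns slowly.

**3. How much recording should she schedule?**

Divide the target by the expected fraction. With dual flow, 12 ÷ 0.8 gives 15 mouse slices on average, compared with 60 for one-sided flow. Onset averages about thirty minutes but is unpredictable, so shortened sessions will miss events. She should book fifteen full hours, plus a margin, with mouse slices under dual flow.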